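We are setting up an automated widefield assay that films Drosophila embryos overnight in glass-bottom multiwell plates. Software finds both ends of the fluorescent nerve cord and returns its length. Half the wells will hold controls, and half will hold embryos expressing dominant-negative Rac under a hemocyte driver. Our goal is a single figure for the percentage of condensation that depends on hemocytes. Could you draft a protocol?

That layout would give you too high a percentage. Dominant-negative Rac confines hemocytes to the head, where they continue releasing collagen IV. The gut herniates, the cord bends or looks severed, and shortening nearly stops, whereas embryos without hemocytes still shorten to some extent. Your software would count the added injury as dependence.

1. Fill the test wells with embryos that lack the cells. This change matters most. Choose a serpent allele that blocks hemocyte formation, or drive UAS-hid with an early hemocyte-specific GAL4, which will need its own validation. Use a cord label that is independent of GAL4 and a marked homolog to recognize control siblings.

2. Stain a parallel batch for hemocytes at stages 13–14 and again later. Count cells everywhere, especially in the head, since a clear cord does not prove they are gone. If you can, check that collagen IV is low on the cord and has not built up at the front. If cells survive, boost expression or report partial depletion, which probably understates dependence.

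3. Inspect every movie from first frame to last for herniation, kinks and breaks. Give the frequency of each, and analyze those embryos separately.

4. Record tail position and cord length every few minutes from stage 15. Compare age-matched embryos over the fast tail-to-head phase, lasting about three hours, and the slow symmetric phase, lasting about nine.

5. Compute S = (initial length − final length)/initial length. Your percentage is 100 × [1 − S(depleted)/S(control)].

This figure covers everything hemocytes do, including corpse clearance, so don't attribute it solely to collagen. Only limited data support the difference between confinement and removal, and collagen may not account for all of it. A few spare wells of Rac embryos will let you check that difference on your own plates.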